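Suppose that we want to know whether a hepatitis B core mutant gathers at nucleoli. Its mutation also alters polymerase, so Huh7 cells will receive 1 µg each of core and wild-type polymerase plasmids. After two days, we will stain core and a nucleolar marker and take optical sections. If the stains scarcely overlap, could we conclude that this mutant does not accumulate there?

The inference treats a location seen under abundant expression of a partner as the protein's usual one. Yet spatial distinctions that hold at natural levels may disappear under oversupply. In forebrain organoids, sustained production of the signal cAMP alters development even when it comes from the cytosol instead of the cilium, where it is thought to act. Possibly the quantity defeats the cell's compartments.

In this experiment the liberal ingredient is polymerase, whose particular tendency is to retain core in the cytoplasm. Capture in packaging complexes is a plausible but untested explanation. Core kept outside the nucleus cannot reach a nucleolus, so poor overlap might reflect the transfection mixture and be wrongly attributed to the mutant.

Begin instead with polymerase plasmid below one-fifth of the core plasmid's mass, such as 0.25 µg with 1.75 µg. Even that may reduce nuclear core, so include a sample with empty vector in its place. Image wild type at the same dose and time with the same antibody, since it too can be nuclear early or when weakly expressed, and check that core levels are comparable. Accept a negative result only if nucleolar staining is also undetectable without added polymerase.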